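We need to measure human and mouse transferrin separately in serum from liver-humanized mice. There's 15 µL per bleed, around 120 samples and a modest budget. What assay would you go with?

I would use two species-specific sandwich ELISAs, built from matched antibody pairs or cross-adsorbed polyclonal sets to keep the cost down. Transferrin circulates at mg/mL levels, so 2 µL of serum covers both. Duplicates at one dilution take about four plates per species, and I would budget six to allow for a pilot and repeats.

Dilute 2 µL into 198 µL of buffer, aliquot and freeze that, and make further dilutions on the day. Pilot roughly 1:10,000 to 1:1,000,000 on high and low engraftment animals, going less dilute if the human signal is weak. Use transferrin-free BSA and avoid milk or serum blockers, which can bring in bovine transferrin.

Check specificity before buying in bulk. Run non-humanized mouse serum in the human assay, human serum in the mouse assay, and mixtures from 1:99 to 99:1 in both. Even 1% cross-reactivity matters when one species is in large excess. Put a pooled control on each plate and keep each animal's bleeds together.

Precoated kits are worth the extra cost if time is tighter than money. Targeted LC-MS with species-unique peptides and labelled standards is the fallback if the antibodies cross-react, and may be the better first choice if your core already runs it, since it measures both proteins in one digest from about 1 µL.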